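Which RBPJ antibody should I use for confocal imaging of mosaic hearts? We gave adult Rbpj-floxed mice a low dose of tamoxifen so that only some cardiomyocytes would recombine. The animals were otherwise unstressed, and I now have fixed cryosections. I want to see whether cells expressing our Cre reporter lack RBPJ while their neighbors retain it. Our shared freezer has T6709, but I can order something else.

Order an antibody against total RBPJ, for example the rabbit monoclonal D10A4 from Cell Signaling. Your comparison needs unrecombined neighbors to light up. T6709 behaves as a Notch activation readout in tissue, so resting cardiomyocytes will probably look dark whether or not they retain the protein.

Try D10A4 at 1:300, with and without retrieval, and require clear nuclear staining in a Cre-negative heart before scoring mosaics. Reports on T6709 are inconsistent between labs, and the evidence is mainly chromogenic, so put both clones through that confocal pilot and see for yourself.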